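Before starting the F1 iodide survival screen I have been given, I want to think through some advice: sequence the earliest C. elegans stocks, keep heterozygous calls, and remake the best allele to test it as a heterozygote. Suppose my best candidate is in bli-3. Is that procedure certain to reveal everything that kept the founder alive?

No. The remade allele exposes a recessive posing as a dominant, but it does not name a partner. I still need it, because some worms heterozygous for both bli-3 and csnk-1 loss survive iodide, weakly, while single heterozygotes do not. Early sequencing guards against the line losing a partner, an event inferred from only one isolate.

I will sequence first broods with heterozygous calls retained and test both CRISPR genotypes at the screening dose. If only homozygotes live, I will map the trait, screen the interval's candidates by RNAi in wild type, and compare double with single heterozygotes.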